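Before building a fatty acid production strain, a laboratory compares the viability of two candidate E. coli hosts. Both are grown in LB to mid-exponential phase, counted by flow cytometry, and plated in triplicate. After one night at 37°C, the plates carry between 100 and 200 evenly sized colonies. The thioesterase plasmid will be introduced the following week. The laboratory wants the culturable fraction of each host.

Plate counts record the cells that have multiplied enough to be seen by the time of reading. When product formation injures cells, colonies can emerge over several days at strain-dependent rates, and counting must continue to a plateau. These hosts, however, have no thioesterase plasmid yet and were sampled in healthy growth, so that source of delay is absent.

Use the overnight counts. Calculate CFU/mL = colonies / (mL plated × dilution), expressing dilution as a fraction, and divide by total cells/mL. Compare the replicate means, expecting both to lie near one.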